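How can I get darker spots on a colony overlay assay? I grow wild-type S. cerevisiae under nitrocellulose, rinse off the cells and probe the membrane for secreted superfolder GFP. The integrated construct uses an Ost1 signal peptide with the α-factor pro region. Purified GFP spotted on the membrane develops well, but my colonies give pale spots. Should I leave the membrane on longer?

Try deleting the pro region, including the Kex2 site and spacer, while keeping Ost1 cleavable. Longer contact cannot recover GFP sent to the vacuole, and your leader increases that Vps10-dependent loss despite speeding export from the endoplasmic reticulum. This GFP mainly needs the pro region for posttranslational entry, which Ost1 bypasses.

The advice is not universal, since the hybrid works well in Pichia and results differ between labs and cargoes. Check Ost1 alone, your hybrid and the full α-factor leader on a western blot, because spots cannot show processing.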